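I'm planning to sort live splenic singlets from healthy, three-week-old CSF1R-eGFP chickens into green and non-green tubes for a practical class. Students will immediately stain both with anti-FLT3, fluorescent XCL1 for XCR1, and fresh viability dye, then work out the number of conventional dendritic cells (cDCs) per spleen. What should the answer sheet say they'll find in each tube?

Cells killed by sorting can bind XCL1, but your fresh viability stain takes care of that. What matters more is that you are dividing a population by a genetic tool's activity. Such tools often fall short of their whole target, so the supposedly empty side still contains some of it. Fly neurons given a death gene can be nearly gone in adults, yet much of their material lingers during development, possibly still guiding their neighbours.

Your supposedly empty side is the non-green tube, and students who treat it as a negative control will undercount.

Expect roughly four-fifths of the cDCs in the green tube and one-fifth in the other, depending on where you draw the boundary. The eGFP-negative or low cells have as much surface CSF1R as the green ones, and the mismatch is unexplained. For the number per spleen, give students an unsorted aliquot and its viable cell count. Have them gate FLT3-high, XCR1-positive cells from all live singlets, and look at eGFP last.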